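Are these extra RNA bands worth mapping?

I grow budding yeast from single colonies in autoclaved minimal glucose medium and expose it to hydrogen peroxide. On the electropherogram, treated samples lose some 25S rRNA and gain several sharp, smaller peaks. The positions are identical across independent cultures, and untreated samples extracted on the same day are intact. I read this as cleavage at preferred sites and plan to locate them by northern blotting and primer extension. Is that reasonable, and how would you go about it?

Yes, that is a reasonable reading. Sharp rRNA bands need extra caution in drug-treated mammalian cultures, where Mycoplasma can replace the usual diffuse degradation with a tidy pattern. There you would run a PCR test before interpreting anything. You have colony-purified yeast in minimal medium, which supplies neither the animal cells nor the rich nutrients that those contaminants depend on. Go ahead with your mapping.

1. Run a peroxide dose series and time course, extracting untreated cells alongside by the same procedure. Fragments that accumulate with exposure while controls stay intact argue against extraction damage.
2. Quantify the breakdown as total fragment area divided by the combined 25S and 18S areas. Count any diffuse signal as well as the peaks, use the same boundaries throughout, and express each value relative to its matched control.
3. Pick doses that leave enough RNA for a reliable trace, above roughly 5 ng/µL. List any samples too degraded to measure, because leaving them out makes the effect look smaller.
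4. Hybridize northern blots with probes for each end of 25S, adding internal and 18S probes for bands left unexplained. The length of a fragment that retains an original end tells you approximately where the break lies.
5. Place primers downstream of those positions and run the extension products beside a sequencing ladder. Include untreated RNA, since structure and modified bases also stop reverse transcriptase. Trust stops that depend on treatment and agree with the blot.
6. If you want to relate cleavage to death, wash out the peroxide and plate for colonies, comparing with counts taken before treatment. The RNA trace alone cannot tell you whether cells survived.

Agreement between the blots and primer extension will support cleavage at preferred sites. Naming a nuclease takes separate evidence, because oxidative chemistry can also break folded RNA at particular positions.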